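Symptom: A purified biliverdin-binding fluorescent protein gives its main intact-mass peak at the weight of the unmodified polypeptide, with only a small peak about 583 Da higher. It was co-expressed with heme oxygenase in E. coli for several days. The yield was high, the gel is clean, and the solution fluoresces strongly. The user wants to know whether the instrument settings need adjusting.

Likely cause: Most chains really are empty. Heavy expression probably outpaces biliverdin production, and a loaded minority is enough to look bright. A published chromophore-to-protein ratio need not hold under your growth conditions.

First remedy: Cut the inducer tenfold and process that culture beside your usual one. For smURFP, moving from 0.02% to 0.002% arabinose should take loading from around a fifth of chains to a large majority. Support for these expectations is slim, so titrate each new protein, strain or promoter.

Verification: Include the full elution of both species in the denaturing LC-MS sum. Divide the deconvoluted holo intensity by apo plus holo, assuming comparable response. For a dimer, anything above 0.5 means that some molecules hold two chromophores.

Further remedy: Shake the low-induction protein at 40 µM with 400 µM biliverdin in PBS containing 10% fetal bovine serum for 24 hours at 37 °C. Repurify on nickel resin and measure again.

Exceptions: Attachment-defective variants may stay empty. Noncovalent binders lose their pigment on denaturation and need another assay.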